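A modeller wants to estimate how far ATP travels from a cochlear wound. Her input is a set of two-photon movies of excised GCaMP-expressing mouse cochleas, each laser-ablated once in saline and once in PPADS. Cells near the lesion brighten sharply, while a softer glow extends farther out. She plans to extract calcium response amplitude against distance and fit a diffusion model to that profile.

Consider what reaches the detector. At distance r, the background-corrected change from the 30-second preablation baseline is approximately

ΔF(r) = C(r) + T(r),

where C is calcium-dependent GCaMP fluorescence and T is brightening that damaged epithelium produces without indicator. Fitting ΔF directly treats T as calcium and can overstate the range.

Timing cannot separate the terms, because both last about a minute. PPADS reduces both, so subtracting the drug recording gives

ΔF(saline) − ΔF(PPADS) = δC + δT,

which remains a mixture of two reductions. Omitting the indicator, however, sets C to zero:

C(r) ≈ mean ΔF(r, positive) − mean ΔF(r, negative).

She must therefore ablate indicator-negative littermates at the same age, turn, depth, power, gain and lesion size. T occurs intermittently, so its mean requires several animals. The subtraction uses ΔF because the genotypes have different baselines.

Additivity is an approximation, and the relative size of T is not established. She should fit only distances where brightening follows expressing cells and clearly exceeds her own negative profile.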